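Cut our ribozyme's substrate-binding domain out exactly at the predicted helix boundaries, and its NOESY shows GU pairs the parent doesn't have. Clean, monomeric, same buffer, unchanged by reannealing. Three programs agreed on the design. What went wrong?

Most likely, cutting exactly at the boundaries removed stacking or tertiary contacts that held the native pairing, and the domain has settled into another register. Even one or two terminal nucleotides can matter. Substrate-binding strands are especially prone to finding new partners when left unpaired. The three programs probably share similar energy parameters and largely ignore tertiary contacts, so their agreement counts for little.

Two other possibilities deserve a check. Any Gs added for transcription, or extra 3′ nucleotides, could create new pairs, in which case use ribozyme cleavage or synthesis to get exact ends. Alternatively, the GU pairs may exist in the parent but be too broad to see. Compare both at 5 to 10 °C, with substrate either present in both or absent from both.

The quickest test is to walk the imino NOEs outward from each GU in your existing spectrum and match the neighbouring pairs against suboptimal predicted folds. A shifted register indicates refolding, pairing to added residues implicates the ends, and native neighbours suggest a local change or a pair missed in the parent.

Next, I would make one construct with three to five more native residues on each side, and another with two or three GC pairs clamping the terminal helix, capping any other cut helix with a stable tetraloop. Screen both by 1D imino NMR. If neither matches, trim the parent in 10-nt steps, symmetrically and then asymmetrically, looking for all the domain's peaks and no new ones. Continue past failures, since a shorter fragment can recover once a mispairing strand is gone. Then scan promising boundaries one nucleotide at a time and confirm by NOESY. If the domain cannot fold alone, include the adjoining junction or docking partner.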